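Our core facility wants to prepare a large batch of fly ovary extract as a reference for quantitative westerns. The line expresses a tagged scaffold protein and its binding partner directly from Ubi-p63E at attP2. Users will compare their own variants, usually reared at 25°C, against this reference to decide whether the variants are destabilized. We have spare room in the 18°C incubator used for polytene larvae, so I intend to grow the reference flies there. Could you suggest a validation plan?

A constitutive promoter does not guarantee the same protein level at every rearing temperature. With Ubi-p63E, cooler flies can contain more, which runs against experience with GAL4/UAS. This applies to co-expressed MSL1 and MSL2 at 86Fb, but the evidence goes no further and the size is uncertain. Your proteins, tissue and landing site need testing. If they behave similarly, a reference grown beside the polytene larvae would make perfectly stable variants look depleted.

The decision that matters most is to grow the reference at your users' temperature. Before accepting any 18°C material, do the following.

1. Split the reference line between 18°C and 25°C on several separate occasions. Dissect ovaries at comparable maturity, allowing for slower development in the cold.
2. Probe for the scaffold, its partner and a loading control. Where antibodies recognize the native proteins, add wild-type ovaries to reveal existing overexpression. A stabilizing partner on the same promoter could contribute to a rise.
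3. Run a twofold dilution series on each gel and quantify within its linear range. Calculate R = (band/loading control for 18°C ovaries) / (band/loading control for 25°C ovaries).
4. Take log R for each independent pair of rearings and find the confidence interval of the mean. An interval entirely above zero supports enrichment in the cold. Repeated lanes of one extract do not count as independent rearings.
5. Should the mechanism matter, assay transgene RNA, examine an unrelated reporter with the same promoter at attP2, and blot flies lacking the partner transgene.
6. Print the rearing temperature and copy number on every aliquot, and ask users to match both. Any variant called low against a mismatched reference should be retested under shared conditions.

If R is tightly estimated near one, incubator choice is unlikely to distort these comparisons. Otherwise, make the batch at 25°C.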